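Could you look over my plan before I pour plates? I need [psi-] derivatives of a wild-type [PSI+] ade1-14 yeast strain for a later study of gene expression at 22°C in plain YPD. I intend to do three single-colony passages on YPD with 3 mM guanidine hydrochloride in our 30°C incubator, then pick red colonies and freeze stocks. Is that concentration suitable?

Yes, use 3 mM. That dose becomes troublesome when cells must grow on it in the cold, around 22°C, where even wild type can fail to form colonies. Your cells meet the drug only at 30°C, where it barely affects growth, so you need no preliminary titration.

Carry out the three passages, then restreak on drug-free medium beside the untreated parent. Keep several isolates that remain red, check that they grow on glycerol to exclude petites, and freeze them for the expression work.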